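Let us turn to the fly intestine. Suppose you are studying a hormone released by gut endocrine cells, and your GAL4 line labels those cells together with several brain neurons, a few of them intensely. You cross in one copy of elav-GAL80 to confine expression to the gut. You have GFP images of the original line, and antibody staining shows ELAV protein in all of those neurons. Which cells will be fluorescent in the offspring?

Most people would erase every neuron from the diagram. But containing ELAV does not guarantee making enough GAL80 to bind the available GAL4, and those intensely driven neurons may escape. Clock neurons show the same problem: with DvPdf-GAL4, one Cry-GAL80 copy leaves PDF-positive s-LNvs green despite their CRY.

Each pairing needs its own check. Image brains and guts beside siblings lacking GAL80, identify cells by antibody, and inspect fibres too. If neurons persist, try a second GAL80 copy and image again. Claim gut specificity only when the images support it.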